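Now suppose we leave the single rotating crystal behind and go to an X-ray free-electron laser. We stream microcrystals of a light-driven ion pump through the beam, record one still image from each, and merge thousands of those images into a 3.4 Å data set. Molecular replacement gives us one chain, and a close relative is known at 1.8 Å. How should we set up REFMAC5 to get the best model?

Whatever the source, you are refining at worse than 3 Å, so type MAKE HYDROGEN NO. Riding hydrogens look free because they add no parameters, yet in REFMAC5 they usually cost you about half a point of R free. That experience comes from conventional data, so confirm it by running with and without them. Leave the X-ray weight automatic. Then do 40 cycles with ProSMART restraints from the relative, followed by 20 with only jelly-body restraints at sigma 0.01. Keeping those runs separate lets the borrowed geometry relax into your own data.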